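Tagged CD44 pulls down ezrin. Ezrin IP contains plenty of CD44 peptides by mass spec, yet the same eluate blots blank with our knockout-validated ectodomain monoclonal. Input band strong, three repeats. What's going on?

My best bet is that ezrin binds a form of CD44 in which your antibody's epitope is missing or masked. A strong input band and knockout validation don't show that the bound pool is detectable, so probe with an antibody to a separate epitope, here the cytoplasmic tail, before calling this IP negative.

Ezrin binds the tail, and ectodomain shedding leaves a membrane stub that retains that site. The stub would yield CD44 peptides but be invisible to your monoclonal, while full-length protein gives the strong input band.

First, map your existing peptides onto CD44, which helps separate the possibilities:

- If they cluster in the tail, a cleaved fragment is likely. Blot with a tail antibody on a 4 to 20% gel, using a 0.2 µm membrane and keeping the dye front on the gel, and look around 10 to 25 kDa. Coverage alone is only suggestive, because glycosylated ectodomain peptides are often missed.

- If they include the N-terminal domain, ezrin may be binding a splice variant or glycoform that your clone misses. The tail antibody should then show a high molecular weight band. Check the clone's epitope, and try deglycosylating the eluate beside a mock digest, probing with both antibodies. Recovery of the monoclonal's signal would support masking by sugars, but a size shift alone would not.

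- There may simply be too little for the blot, as mass spec can be much more sensitive. Run an input dilution series to find your detection limit, load more eluate, and confirm that CD44 is enriched over the IgG control.

- If the eluate was reduced and the input wasn't, you may have destroyed the epitope, since many CD44 ectodomain antibodies need intact disulfides. Put some input through the exact elution procedure, and switch to non-reducing elution if its band disappears.

For the next IP, I'd run input, IgG control and ezrin eluate in duplicate and probe with the two antibodies side by side. If your tag is C-terminal, anti-tag can stand in for the tail antibody. Use a conformation-specific secondary so that light chain doesn't hide the fragment. A tail signal reproducibly above the IgG control supports the association even if the monoclonal stays blank.

If a small band appears, pretreat cells with a metalloprotease inhibitor such as batimastat and include it during lysis. Loss of that band would support shedding.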